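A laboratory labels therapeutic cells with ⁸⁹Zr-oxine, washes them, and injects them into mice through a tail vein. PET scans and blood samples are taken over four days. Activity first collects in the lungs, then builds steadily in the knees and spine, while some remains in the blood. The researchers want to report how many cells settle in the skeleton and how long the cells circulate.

Zirconium escapes dying cells, circulates, and binds bone.

**What does this do to the estimates?** It inflates both skeletal homing and circulation time.

**Would a killed-cell control fix that?** No. It reveals the false signal without removing it.

**What should the researchers do?** They should inject deferoxamine, 50 mg/kg intramuscularly, 30 minutes before the cells and three times daily until the final scan. Most escaped metal is then excreted, while live cells appear to keep their label. For ⁶⁸Ga, deferiprone at 26 mg/kg by gavage works better.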